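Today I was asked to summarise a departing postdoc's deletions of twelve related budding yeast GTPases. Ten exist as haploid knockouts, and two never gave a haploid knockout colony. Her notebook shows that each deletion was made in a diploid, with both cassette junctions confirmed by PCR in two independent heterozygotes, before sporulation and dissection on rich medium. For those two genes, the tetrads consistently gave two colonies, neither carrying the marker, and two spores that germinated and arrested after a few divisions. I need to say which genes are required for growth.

My only hesitation is whether the missing knockouts could simply be constructs that never went in. That worry applies when the sole evidence is a transformation or selection that yields nothing. Repeating it preserves any targeting problem, and I would have to leave the gene undetermined.

Here, though, the cassettes were already verified at the right loci in the diploids. Meiosis then delivered each deletion to two spores per tetrad, with no further integration needed. The unmarked sisters grew on the same plate, and the other two arrested. Targeting failure is ruled out, so I can read these tetrads in the standard way.

I'll tabulate viable and inviable spores and marker segregation for each heterozygote. Agreement between independent transformants argues against a stray lethal mutation, and the few divisions show that the spores could germinate. My summary will call the two genes essential for vegetative growth in this background on rich medium, and the other ten individually dispensable under those conditions. I don't need any new strains to write it.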